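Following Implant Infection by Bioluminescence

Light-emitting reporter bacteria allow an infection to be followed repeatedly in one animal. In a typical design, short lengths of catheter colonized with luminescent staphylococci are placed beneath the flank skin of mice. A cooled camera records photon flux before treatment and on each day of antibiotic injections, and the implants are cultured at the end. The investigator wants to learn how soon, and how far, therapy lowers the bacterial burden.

The camera collects light from bacteria whether or not the antibiotic reaches them. A tube lying under the skin carries no flow, and its bore fills with host tissue and immune cells. Organisms sheltered there may keep glowing through an otherwise effective course, and the final culture will repeat the same misleading answer.

The remedy lies in preparing the implant. Halve each 0.5 to 1 cm length along its axis before adding bacteria. Insert it hollow side down, so that the former bore rests directly on the underlying tissue. Give control animals identical implants, keep pieces from overlapping, and verify their orientation both at closure and at recovery.

Start injections after the untreated burden has stabilized. Because light output also depends on metabolism, confirm the outcome by culture, taking the control mean minus the treated mean of each animal's average log10 CFU.

The gain from halving is poorly quantified and can be checked by including some whole tubes. A response shows activity against biofilm in contact with tissue and does not establish clearance of a closed device.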